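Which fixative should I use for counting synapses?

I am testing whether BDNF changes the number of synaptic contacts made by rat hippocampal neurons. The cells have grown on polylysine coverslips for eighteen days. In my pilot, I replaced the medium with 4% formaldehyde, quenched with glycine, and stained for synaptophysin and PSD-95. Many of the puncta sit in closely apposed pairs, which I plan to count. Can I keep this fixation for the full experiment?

Formaldehyde is the standard choice, and its weakness for pair counting appears when it is added to synaptosomes in suspension. It clumps those particles even after brief, cold fixation and glycine, creating false synapses. Such samples call for 10 minutes in 2–2.5 mM of the crosslinker EGS, a glycine quench, and settling onto positively charged glass. They also need minimal pelleting, prompt handling and a mixed-dye check, since even unfixed particles aggregate.

Your neurons were already growing on coverslips when the fixative arrived. Their terminals could not drift into one another, so keep your protocol.

Fix in 4% formaldehyde for 10–15 minutes at room temperature, quench, and wash in PBS. Permeabilize, block and stain as before, including controls without primary antibody. Image both conditions with identical settings, and apply one distance criterion while blinded to treatment. Shifting one channel along the dendrite gives an estimate of chance apposition. Report pairs per unit of dendrite length, treating independent cultures as your replicates.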